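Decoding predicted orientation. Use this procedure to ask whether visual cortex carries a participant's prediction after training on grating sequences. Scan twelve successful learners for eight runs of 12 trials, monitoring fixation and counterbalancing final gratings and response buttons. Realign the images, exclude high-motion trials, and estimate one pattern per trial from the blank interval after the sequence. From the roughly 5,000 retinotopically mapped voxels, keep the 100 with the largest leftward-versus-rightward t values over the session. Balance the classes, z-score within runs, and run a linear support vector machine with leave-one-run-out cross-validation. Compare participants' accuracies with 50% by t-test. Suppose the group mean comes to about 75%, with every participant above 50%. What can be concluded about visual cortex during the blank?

During the blank, visual cortex has just been driven by gratings, and its blood flow response lags by roughly five seconds and persists beyond ten. The measured pattern therefore includes the preceding stimulation. Counterbalancing the final grating removes the most obvious source of carryover, although earlier gratings could contribute if they differ systematically between predictions.

The larger problem arises from the voxels' chance fluctuations. Having many voxels and few trials does not itself raise accuracy on independent test data. Here, however, the 100 voxels are chosen using labels from the whole session, including each held-out run. A voxel is retained partly because its noise happens to match the test labels, and subsequent cross-validation cannot undo that.

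The bias is large. With 96 trials and no signal, the top 2% of 5,000 voxels would have absolute t values above roughly 2.3, each separating the classes by about half a standard deviation. Combining 100 independent voxels of that kind could give accuracy above 90%. Correlated noise reduces this, but 75% is readily attainable. Every participant receives the same bias, so twelve scores above 50% and a significant t-test offer no reassurance.

Nothing can yet be concluded about whether visual cortex carries the prediction, because this result could arise from noise alone. Voxel selection should be repeated inside each fold using only the seven training runs, or based on an independent localiser. Accuracy should then be compared with within-run label permutations that repeat the entire pipeline. Any surviving effect would support prediction-related information, provided earlier gratings cannot explain it.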